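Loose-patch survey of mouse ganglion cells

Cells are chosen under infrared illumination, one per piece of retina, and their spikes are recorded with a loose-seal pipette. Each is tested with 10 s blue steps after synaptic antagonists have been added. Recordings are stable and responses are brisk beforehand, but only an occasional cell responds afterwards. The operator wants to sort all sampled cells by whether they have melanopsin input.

**Likely cause:** A loose seal reports spikes, just as an array does. Small melanopsin currents probably alter ongoing synaptic firing but stay below threshold in isolation. Blockade may therefore reveal only around a third of putative ipRGCs.

**Remedy:** Give each cell a spectral test first, and treat a pass on either test as sufficient. Keep the blockade stage, since the spectral test misses most of the cells it finds.

1. Calibrate a melanopsin-high and a melanopsin-low stimulus through the microscope. Match them for both cone opsins, and make even the low one transiently rod-saturating.
2. Start with tissue that has never seen antagonists and has dark-adapted for 90 minutes. Interleave the stimuli for ten 10 s trials each, with 80 s dark intervals.
3. Count spikes over the opening 0.5 s, the closing 5 s and the 10 s afterwards. Score a pass when either later count is higher for the high stimulus (t-test, p < 0.0025) and onset firing shows no equivalent rise.
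4. Perfuse DNQX (80 µM) and DL-AP4 (130 µM). Make sure that 500 ms flashes no longer work.
5. Present 460 nm light at about 15.7 log melanopsin-effective photons/cm²/s for ten 10 s trials, 90 s apart. Find the peak 10 s window between onset and 15 s after offset. Score a pass if it exceeds the 10 s before the light (p < 0.0025).
6. Log blockade responders as probably M1-enriched, spectral-only responders as putative non-M1, and the rest as having no detected input.

**If most cells differ at onset:** Suspect a cone mismatch or light too dim to saturate rods.

**Before trusting the result:** Experience elsewhere is inconsistent, so measure your own false-positive rate in melanopsin knockouts. It could account for about one positive in three. Spectral passes do not demonstrate intrinsic photosensitivity, subtypes need anatomical confirmation, and weak expressers such as M5 can fail both tests.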